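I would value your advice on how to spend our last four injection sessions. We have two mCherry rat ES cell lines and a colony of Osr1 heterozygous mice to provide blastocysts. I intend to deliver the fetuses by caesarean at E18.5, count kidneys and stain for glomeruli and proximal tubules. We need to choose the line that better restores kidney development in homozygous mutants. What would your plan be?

Bring collection forward to E13.5, which is eleven days after transfer into E2.5 females. Rat cells populate mouse kidneys inefficiently, so expect rescue only once they make up about 30–40% of the tail. Embryos that rich in rat cells are thought not to last beyond E14.5, probably because of heart defects. At E18.5 both lines could look useless, and even E14.5 leaves you no margin.

At dissection, note viability and kidney count, establish host genotype, and measure mCherry in dissociated tail by flow cytometry. Plot count against percentage for each line and genotype. Bracket each line's threshold between the lowest value in a null with kidneys and the highest in a null without them, since the expected figure comes from limited evidence. Then compare rescue among live null chimeras on either side. A line that never reaches about 30–40% has not had its kidney potential tested.

Get your differentiation data from explants. Grow them on filters in DMEM with 10% serum for five to seven days, then stain for WT1, PAX2 and LTL. This will not establish renal function.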